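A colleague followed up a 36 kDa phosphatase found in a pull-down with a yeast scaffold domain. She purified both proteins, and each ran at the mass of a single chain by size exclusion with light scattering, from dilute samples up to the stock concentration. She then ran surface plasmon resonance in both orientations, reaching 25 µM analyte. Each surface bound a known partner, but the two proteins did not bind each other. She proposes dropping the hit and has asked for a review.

Her proposal is sound. The question for a reviewer is whether the purified material could have concealed a site that was available in the extract. That can happen when a candidate forms a noncovalent homodimer. The bait captures free subunits from lysate through their dimerization surface, while the concentrated preparation keeps that surface covered, whichever protein is immobilized. Such a candidate deserves a brief acid pulse on the chip, a check that its immobilized signal has halved, and another bait series.

Her light scattering data, however, show that both proteins are monomers even at stock concentration. No second subunit covers anything, so she has already tested the free chain. Acid would have no partner subunit to remove and could damage the phosphatase. The known partners also show that both surfaces carried active protein, and reversing the orientation makes obstruction by coupling less likely.

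She should record that no direct binding was detected up to 25 µM under these conditions, remove the phosphatase from the list of direct partners, and move to the next candidate.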